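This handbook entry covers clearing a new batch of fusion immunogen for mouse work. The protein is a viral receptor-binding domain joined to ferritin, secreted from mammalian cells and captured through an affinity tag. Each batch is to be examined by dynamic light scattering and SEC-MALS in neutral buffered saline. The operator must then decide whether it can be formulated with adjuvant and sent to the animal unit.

Require assembly for this protein. A size requirement can wrongly exclude an antigen bearing a short self-assembling peptide: a β-annulus fusion of one viral receptor-binding domain looks mostly monomeric and still outperforms unfused antigen in mice. The partner here, however, is ferritin, which normally forms a stable cage of 24 subunits. Monomer under native conditions signals a faulty batch, so the usual size check applies.

1. Calculate the expected mass. Multiply the mass of one fusion subunit by 24, allowing for glycans, so that you have a target that distinguishes cages from nonspecific aggregates.

2. Run reducing SDS-PAGE. This checks purity and reveals clipping. Single subunits are expected on a denaturing gel and say nothing about assembly.

3. Measure DLS in the native buffer. Look for one narrow population larger than bare ferritin, which is about 12 nm across. Large species dominate scattering, so DLS alone cannot tell you that most of the protein has assembled.

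4. Run SEC-MALS on a column that separates cages from the void volume. The main peak should have approximately the calculated mass. Use the concentration trace to estimate the shares of cage, aggregate and free subunit.

5. Reject a batch that runs as monomer. Check the construct, expression conditions and any harsh elution step, then prepare it again. Injecting it would spend animals on defective material.

6. For an assembled batch, pool the cage fractions. The cage is the intended immunogen, and removing aggregates and free subunits makes doses comparable between batches.

7. Confirm antigen folding with receptor or a conformation-sensitive antibody, and measure endotoxin. Correct size guarantees neither an intact epitope nor a clean preparation.

Release the batch for formulation when it consists of cages of the expected mass and passes the purity, folding and endotoxin checks.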